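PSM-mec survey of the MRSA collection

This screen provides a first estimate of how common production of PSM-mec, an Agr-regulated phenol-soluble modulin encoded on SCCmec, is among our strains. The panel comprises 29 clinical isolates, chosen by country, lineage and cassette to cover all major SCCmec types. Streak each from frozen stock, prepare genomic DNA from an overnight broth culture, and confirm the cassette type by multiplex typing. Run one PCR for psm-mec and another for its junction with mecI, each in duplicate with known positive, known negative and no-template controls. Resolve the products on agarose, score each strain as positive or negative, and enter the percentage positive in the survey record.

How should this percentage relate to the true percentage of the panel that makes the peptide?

The simple reading is that each PCR-positive strain makes PSM-mec, so the two percentages should match. The duplicates, controls and cassette typing should give a reliable count of carriers, mainly among SCCmec types II, III and VIII, and strains without the gene cannot make the peptide.

For carriage to equal production, though, essentially every carrier must have working Agr. If Agr defects were rare, the difference could be ignored in a first estimate. They are in fact common in clinical MRSA, particularly in the hospital lineages that carry type II and III cassettes. Such isolates make little or no PSM-mec, yet give the same bands as producers. The junction PCR confirms the gene's location but cannot reveal its expression.

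As a rough illustration, if 12 of the 29 isolates carry the gene and three of those lack Agr activity, the record would show 41% when only 31% are producers. The error runs in one direction, and its actual size in this small panel cannot be obtained from these gels. Establishing it requires LC-MS of stationary-phase culture filtrates from the positives, measuring PSM-mec alongside delta-toxin as an indicator of Agr activity.

Enter the result as the percentage carrying psm-mec. It is an upper bound on the percentage making the peptide, and will probably exceed it by the equivalent of one to a few strains.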